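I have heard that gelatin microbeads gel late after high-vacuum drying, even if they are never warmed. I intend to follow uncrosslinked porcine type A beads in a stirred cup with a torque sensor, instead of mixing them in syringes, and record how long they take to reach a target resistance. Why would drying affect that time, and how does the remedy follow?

Air-dry beads for immediate mixing, allowing 24 hours at 25 °C and about 25% relative humidity, or give vacuum-dried beads an hour in water first. The reasoning runs as follows.

1. Beads must hydrate to build a gel, so a stiffening time includes time spent taking up water.
2. A day at 0.001 Torr and 25 °C lengthens droplet absorption from about one second to roughly six. Why vacuum does this is unknown.
3. Slower hydration delays stiffening during syringe mixing at 20 wt% in deionized water. Reading that delay as an inability to gel is a mistake.
4. Soaking moves hydration ahead of mixing. After an hour of it, beads dried either way mix to comparable stiffness.
5. Extending this to your cup assumes that hydration also limits stiffening under its stirring conditions.

Check that assumption by drying portions of one batch each way and recording torque with and without the soak. A delay that soaking removes comes from hydration. Use the air-dried portion as your baseline for time to target.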